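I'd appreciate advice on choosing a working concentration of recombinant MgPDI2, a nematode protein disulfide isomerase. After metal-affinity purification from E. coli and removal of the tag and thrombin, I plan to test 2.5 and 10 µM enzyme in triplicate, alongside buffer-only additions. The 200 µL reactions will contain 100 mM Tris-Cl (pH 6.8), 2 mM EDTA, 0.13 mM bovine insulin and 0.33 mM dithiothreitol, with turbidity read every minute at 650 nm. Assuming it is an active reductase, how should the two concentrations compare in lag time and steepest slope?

The enzyme uses dithiothreitol to reduce insulin's interchain disulfides, and the released B chain aggregates and scatters light. The lag is the time needed to accumulate enough free chain to precipitate, while the steepest slope reflects both reduction and aggregation. More enzyme should therefore bring the rise forward and make it steeper.

Could direct reduction by dithiothreitol hide the difference? At 0.33 mM and pH 6.8, very little of it is in the reactive thiolate form, so the uncatalysed reaction is slow, typically taking the better part of an hour or longer to give appreciable turbidity. It is also the same in every well, and your buffer-only additions measure it. Insulin and reductant are both well in excess of even 10 µM enzyme, so the higher concentration has room to act faster.

Expect 10 µM to give a clearly shorter lag and a greater maximum slope than 2.5 µM, with buffer alone last and shallowest. The slope may rise by up to roughly fourfold, but often rises less, and the lag need not fall to a quarter because aggregation takes time of its own. The two curves may eventually reach similar plateaus, since they contain the same insulin. Use 10 µM for a clear demonstration of activity, or 2.5 µM for comparing variants or inhibitors if its rise comes well ahead of the blank.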